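**Single-cell pulse-chase with GAL4 and Gal80ts**

In Drosophila larval wing discs carrying hh-GAL4 and tub-Gal80ts, two hours of induction gives antibody-detectable HA-tagged Notch in single, well-separated posterior cells. You can use this sparse onset to follow newly made protein without making clones. If you assume that such a short pulse leaves the disc blank and induce overnight instead, you miss this window.

At the end of the pulse, the protein lies in puncta around the nucleus because it is still in the endoplasmic reticulum (ER). Do not mistake these for endosomes or image only the apical surface.

Labelling may be sparse because cells escape repression at different times, but this has not been shown. Alternatively, most may express weakly with only the brightest visible, so do not assume that labelled cells are typical.

A workable schedule is to raise larvae at 18 °C, shift them to 29 °C for two hours, and return them to 18 °C. Fix after 0, 1, 2 and 4 hours of chase. Stain with rat anti-HA 3F10 at 1:500, with anti-Calnexin99 for the ER or anti-Golgin84 for the Golgi, each at 1:100. Mark endosomes with Rab5-CFP and Rab7-YFP.

Some Notch reaches the Golgi after one hour of chase, and it covers the whole apical membrane after two. By four hours it is also in endosomes. A C-terminal tag then appears in the nucleus too, probably on the cleaved intracellular domain, although target gene activation is not detectable at that point.

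Longer induction remains appropriate for the familiar subapical honeycomb, which the short pulse does not produce within this chase. To examine clearance from that domain, a workable schedule is a 14.5-hour pulse and a 28-hour chase. A mutant that looks normal after the short pulse can still show an endosomal defect after longer expression, so examine both before calling its trafficking normal.

These timings apply to full-length Notch in wing discs. They are not established for other drivers, other proteins or direct imaging of fluorescent tags.

Before chasing, stain unshifted, two-hour and overnight-induced siblings for the tag and Calnexin, imaging the full cell height. If unshifted discs stain, fix the leak first. If nothing stains, check genotype and antibody. If only overnight discs stain, try a longer pulse; if labelled cells merge, try a shorter one. If pulsed discs show scattered cells with ER puncta, proceed.

If you cannot run this comparison, start with two hours, and time the chase only if the unchased signal lies in the ER.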